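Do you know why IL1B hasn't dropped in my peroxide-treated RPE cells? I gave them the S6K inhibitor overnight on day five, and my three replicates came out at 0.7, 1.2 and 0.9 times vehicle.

My best bet is that overnight treatment is too short, although these numbers can't separate that from an inactive drug or a weak response to S6K inhibition. They average 0.93 and fall on both sides of vehicle, so there's no evidence of a drop, but three replicates this variable could hide a modest one. By day five, IL-1 and NF-κB signaling can be sustaining each other, and suppression through the mTOR pathway is usually tested over several days.

First, check in your existing data that peroxide actually raised IL1B over untreated cells. If induction was weak, or the Cts are above about 32, you may be measuring noise. In that case, optimize the peroxide, using a fresh dilution and a fixed cell density in pyruvate-free medium, since pyruvate destroys it. Confirm senescence with p21 and loss of EdU incorporation, and allow seven to ten days for the secretory phenotype to develop.

Next, check that the inhibitor worked by blotting for phospho-S6 Ser240/244 at harvest. If it hasn't fallen substantially, titrate a fresh stock. Typical concentrations are 1 to 2 µM for LY2584702 or 10 µM for PF-4708671. Don't judge by S6K Thr389 phosphorylation, which can rise with these inhibitors. Losing phospho-S6 doesn't guarantee a cytokine drop, though. In RAS-induced senescent fibroblasts, LY2584702 suppresses it yet lowers IL1B only slightly. Whether RPE cells behave similarly is uncertain.

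For the repeat, compare inhibitor from peroxide washout, from day five, and for the final night only, harvesting everything around day nine. Refresh the drug every 48 hours, and include unstressed cells, matched vehicle and continuous rapamycin at 20 to 100 nM. Feed all wells on the same schedule, because fresh serum stimulates S6K. Use three independent inductions, which will reveal only a large drop, and measure IL6 and CXCL8 too.

If only the longer treatments work, it was timing. If phospho-S6 disappears but only rapamycin lowers IL1B, the inhibitor probably isn't enough in these cells. Try S6K1/2 knockdown before ruling out S6K, since depleting the kinases can lower cytokines when an inhibitor barely does. If neither drug works despite good induction and loss of phospho-S6, I'd look at p38 or NF-κB instead.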